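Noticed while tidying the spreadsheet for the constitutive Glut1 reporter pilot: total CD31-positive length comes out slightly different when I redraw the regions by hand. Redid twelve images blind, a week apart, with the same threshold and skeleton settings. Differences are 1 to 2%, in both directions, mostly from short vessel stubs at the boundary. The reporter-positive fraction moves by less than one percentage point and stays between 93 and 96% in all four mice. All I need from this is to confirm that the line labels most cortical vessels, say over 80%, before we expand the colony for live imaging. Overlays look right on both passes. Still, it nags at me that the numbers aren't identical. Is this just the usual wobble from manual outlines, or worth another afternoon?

That's the usual wobble from manual outlines, and it isn't worth another afternoon. Each redrawn boundary clips slightly different vessel stubs, so differences of 1 to 2% in both directions are good repeatability. Your lowest mouse is 13 percentage points above the cutoff, redrawing moves the result by less than one, and the overlays look right.

Save both sets of outlines with the threshold and skeleton settings, and note that blind reanalysis of twelve images changed the labelled fraction by under one percentage point, which will be useful for your methods. Then go ahead and expand the colony.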